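A chemist fishing for a drug's RNA targets would naturally assume that a capture tag merely helps with retrieval. Yet building it into the light-activated probe can bring down so much irrelevant RNA that the target is obscured, probably through weak binding by the tag or linker. The general point is that a handle has physical properties too.

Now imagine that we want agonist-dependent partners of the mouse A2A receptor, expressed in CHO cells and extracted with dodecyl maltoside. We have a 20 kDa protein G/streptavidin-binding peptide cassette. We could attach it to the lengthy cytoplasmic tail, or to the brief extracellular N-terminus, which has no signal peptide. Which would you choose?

Our receptor is the probe, and the cassette is its handle. The chemist's tag seems to add contacts, while ours, hanging among the G proteins, might prevent them. We could then miss the very partners that agonist recruits. And since ours is genetically encoded, we can't wait until binding is over to attach it.

I would start with the N-terminus. Human A2A in HEK293 cells signals normally with the cassette there, unpromising as that end looks. On the long tail, it makes agonist roughly 20-fold less potent, probably through impaired Gs coupling, though antagonist affinity is unaffected. For mouse receptor in another host, that is grounds for suspicion only. Confirm your choice with full cAMP curves in about three clones, which should match untagged cells of similar expression in both EC50 and maximum.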